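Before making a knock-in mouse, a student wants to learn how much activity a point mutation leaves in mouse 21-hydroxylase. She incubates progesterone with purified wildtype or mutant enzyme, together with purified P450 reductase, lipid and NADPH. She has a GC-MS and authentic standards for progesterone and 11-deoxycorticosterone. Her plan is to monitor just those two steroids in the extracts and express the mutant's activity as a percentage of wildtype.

**Question 1. When does a short target list mislead in work on mouse 21-hydroxylase deficiency?**

It can mislead when the sample is urine and the targets are chosen by analogy with humans. In the living mouse, surplus progesterone is reduced and repeatedly hydroxylated by other enzymes. The informative urinary compound in both sexes is tetrahydroprogesterone carrying three more hydroxyls, tentatively at 6, 11 and 16, and finding it calls for full scans. Urinary tetrahydrocorticosterone separates genotypes only among females, as it cannot be detected even in wildtype males.

**Question 2. Does that concern affect her plan?**

It does not, because her reactions contain purified proteins. The enzymes that turn progesterone into urinary metabolites are absent, as is the 11β-hydroxylase that would convert her product into corticosterone. Formation of 11-deoxycorticosterone therefore measures the activity directly, and she has standards for both substrate and product. Her targeted assay is appropriate.

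**Question 3. How should she obtain the percentage?**

1. She should set up replicate reactions with equal amounts of each enzyme and identical reductase, lipid and progesterone concentrations, including blanks without NADPH.
2. She should use a short time course to choose an interval in which product forms linearly and less than about a tenth of the substrate is consumed.
3. She should stop the reactions, add an internal standard, extract the steroids, and derivatize samples and calibrators together.
4. She should monitor a quantifier and a qualifier ion for each steroid, matching retention times and ion ratios to the standards.
5. She should read the product amount from the calibration curve, subtract the blank, and divide by incubation time and enzyme amount to get a rate.
6. She should calculate residual activity as 100 × mutant rate ÷ wildtype rate, and repeat the measurement with independent enzyme preparations.

She should state the progesterone concentration with her result, because a mutation that weakens substrate binding can give different percentages at different concentrations.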